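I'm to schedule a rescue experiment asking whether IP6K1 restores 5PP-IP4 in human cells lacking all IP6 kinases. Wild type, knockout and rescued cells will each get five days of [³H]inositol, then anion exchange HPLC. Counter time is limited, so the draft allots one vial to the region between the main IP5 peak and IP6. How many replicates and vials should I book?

Incomplete labeling is the obvious fear, but five days is the normal allowance for that. Before counting replicates, though, I notice that one slice of a separation is standing in for one molecule. Whatever else lands in the slice gets counted under the same name, and repetition only makes that error more precise. DNA replication assays have this trouble: a band taken to represent copies restarted past damage can also hold other copies that, for unknown reasons, survive the selecting digest.

My single vial would be that band. It would catch 5PP-IP4, an unidentified species that appears to co-elute, and the earlier peak of I(2,3,4,5,6)P5 or its enantiomer. That earlier peak can rise in knockouts while the 5PP-IP4 peak falls strongly, even without treatment. If rescue reverses both changes, they would partly cancel, and I might discard a working construct.

So the counter time should go on finer fractions. I'll first run standards for both minor peaks and let their spacing set the vial count, so that each gets its own integral. Then I'll book at least three independent experiments with all three lines, making nine sample runs. Each peak gets divided by lipid counts, then by that experiment's wild type. I'll score rescue as recovery from the knockout's remnant, which I'll list as unidentified, toward the wild-type level.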